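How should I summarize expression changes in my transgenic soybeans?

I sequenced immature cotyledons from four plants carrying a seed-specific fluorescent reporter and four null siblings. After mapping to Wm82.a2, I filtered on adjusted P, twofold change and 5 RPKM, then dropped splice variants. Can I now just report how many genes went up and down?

Tallying filtered hits is standard, but it assumes they all represent mRNAs. Wm82.a2 treats dozens of ribosomal DNA fragments as genes, and uneven residual rRNA can carry them through all your filters in the same direction. BLAST your hits against nuclear and organellar rRNAs, flag those reaching about 90% identity over 100 bases, and give your up and down totals with and without them. They can account for a quarter to a third of one side. Evidence for that range is slim, so let your own tally decide.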